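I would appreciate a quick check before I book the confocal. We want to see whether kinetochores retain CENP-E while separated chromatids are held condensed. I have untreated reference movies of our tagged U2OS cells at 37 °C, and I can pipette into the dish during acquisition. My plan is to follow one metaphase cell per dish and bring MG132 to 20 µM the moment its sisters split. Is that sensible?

Add the MG132 as soon as the sisters split, just as you propose. Timing becomes a problem when the drug acts slowly, as in Drosophila S2 cells, where you must dose many metaphases and keep those separating about 30–60 minutes later. Yours are U2OS cells, in which 20 µM given at onset, or 1–2 minutes before, acts while cyclin B still remains. Have the dilution warm and ready, and watch closely enough to catch the first separation, because even 1–2 minutes afterwards is too late.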